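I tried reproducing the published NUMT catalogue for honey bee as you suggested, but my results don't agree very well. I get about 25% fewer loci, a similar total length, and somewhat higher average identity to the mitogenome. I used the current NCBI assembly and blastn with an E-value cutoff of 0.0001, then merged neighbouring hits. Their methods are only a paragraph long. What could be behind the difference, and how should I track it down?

Most likely you are merging more than they did and also missing some short, diverged hits. Merging lowers the count while barely changing total length, and losing weak hits raises average identity at little cost in bases. A 25% gap is unsurprising from a one-paragraph method.

I'd check these in order, changing one thing at a time:

- Count your hits before merging, then merge overlaps only, then allow gaps of 100, 500 and 2,000 bp. They may have counted every BLAST hit as a locus. Sum only aligned bases, and calculate identity both per hit and weighted by length, since that choice alone can shift the average.
- Check the BLAST task. The blastn program defaults to megablast, whose word size of 28 misses older copies. Rerun with -task blastn -word_size 11 -reward 2 -penalty -3 at the same E-value. Older papers may have used scores of 1 and -3, so try those too.
- Compare -dust yes with -dust no. Honey bee mtDNA is about 85% AT, so filtering matters a lot. Expect spurious hits with it off, particularly from the control region.
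- Run on their assembly version and mitogenome accession. Older bee assemblies were fragmented, especially in AT-rich regions, and could split or duplicate loci that are now single. Treat unplaced scaffolds as they did, and exclude the mitochondrial record itself.

The quickest diagnostic, if they published a locus table, is to compare coordinates with bedtools intersect on their assembly, or map their loci with flanks onto yours. Several of theirs falling within one of yours means merging. Short, low-identity loci with no counterpart point to search settings, and sequences missing from the current genome point to the assembly. Without a table, compare length and identity distributions.

If a gap remains, ask the authors for their command and coordinates. Otherwise, recovering nearly all their long loci is adequate validation, so record your settings and move on, reporting total bases alongside the count.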